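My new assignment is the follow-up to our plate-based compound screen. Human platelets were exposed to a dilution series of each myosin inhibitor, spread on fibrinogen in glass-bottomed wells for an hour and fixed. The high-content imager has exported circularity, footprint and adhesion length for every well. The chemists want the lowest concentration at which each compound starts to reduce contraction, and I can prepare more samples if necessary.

If I fit those exports, I'll probably set the thresholds far too high. With blebbistatin, shape changes need over ten times the dose that halves force, and adhesion length hardly responds to low doses. Packing loosens earlier, so I'll remake the low concentrations on coverslips for super-resolution.

I need three readouts. STED of phalloidin gives me integrated intensity across a bundle, minus background, divided by full width at half maximum. STED of myosin IIA gives median cluster intensity per cell at a constant threshold. Both should go down. Vinculin STORM on separate coverslips gives nanocluster area, which should rise, and localisations per cluster area, which should drop. I'll begin DBSCAN inside adhesions at 17 nm and 15 points, check it on controls and then hold it fixed.

Each donor's whole series must share staining, acquisition and blinking correction, with doses compared against that donor's vehicle. There is little evidence yet, particularly for other compounds, so I'll include 3 µM blebbistatin in a pilot and test the apparent thresholds on micropost arrays.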